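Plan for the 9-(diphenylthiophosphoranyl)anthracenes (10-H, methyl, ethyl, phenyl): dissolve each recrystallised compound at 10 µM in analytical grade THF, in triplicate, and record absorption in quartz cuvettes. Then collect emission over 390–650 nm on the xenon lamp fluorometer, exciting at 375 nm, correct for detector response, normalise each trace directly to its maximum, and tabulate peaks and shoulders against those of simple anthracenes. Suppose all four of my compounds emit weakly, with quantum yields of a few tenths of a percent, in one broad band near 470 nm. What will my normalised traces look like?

The obvious expectation is four similar, smooth bands, each reaching 1 near 470 nm and lacking anthracene's vibronic structure. However, no solvent blank is subtracted, and THF gives Raman scattering. Its C–H stretches, near 2900 cm⁻¹, will appear at about 421 nm with 375 nm excitation.

Is that strong enough to matter? With an absorbance of roughly 0.05–0.1 and these quantum yields, only a few incident photons per ten thousand return as fluorescence. Raman scattering is perhaps ten times weaker in total, but falls in a band roughly ten times narrower, so the peak heights could be comparable. It would recur in every replicate, could be tabulated as an anthracene-like vibronic peak, and might even set the normalisation.

Subtract a THF blank recorded with identical settings before normalising. As a check, exciting at 365 nm should move the feature to about 408 nm while the fluorescence stays put. As planned, all four traces will show the broad 470 nm band plus a narrow solvent peak or shoulder near 421 nm.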